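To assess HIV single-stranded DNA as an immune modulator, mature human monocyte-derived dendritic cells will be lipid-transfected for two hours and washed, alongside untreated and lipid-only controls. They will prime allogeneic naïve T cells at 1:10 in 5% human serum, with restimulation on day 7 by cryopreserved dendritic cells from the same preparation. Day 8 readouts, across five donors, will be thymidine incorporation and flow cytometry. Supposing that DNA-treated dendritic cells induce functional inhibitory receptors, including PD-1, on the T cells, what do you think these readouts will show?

I first ask whether the inhibitory receptors will meet their ligands. Mature dendritic cells express PD-L1 and PD-L2, and the day 7 restimulation supplies them again alongside the same alloantigens. Functional PD-1 should therefore be engaged just when proliferation is measured.

Could cell loss imitate that? Transfection can injure dendritic cells, and many will disappear over a week anyway. But exposure lasts only two hours and is followed by washing, the lipid-only group reveals carrier toxicity, and restimulation replenishes the stimulators. To explain a DNA-specific decrease, the DNA would have to cause substantial extra death early in priming. Cytosolic DNA sensing makes that possible, but nothing here suggests it would dominate. Viable counts after transfection and on day 8 would check it.

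I also remember that ordinary activation raises PD-1, so the controls won't be negative. That may narrow the difference in percentage positive, making staining intensity and co-expression with other inhibitory receptors more informative, but it shouldn't reverse the result.

I expect lower thymidine incorporation in T cells primed by DNA-treated dendritic cells than in either control, with higher PD-1 and other induced inhibitory receptors by flow cytometry. Suppression should be partial and vary among donors, with the within-donor comparison against lipid alone being the most informative. Restoring proliferation with receptor blockade would then tie the decrease to those receptors.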